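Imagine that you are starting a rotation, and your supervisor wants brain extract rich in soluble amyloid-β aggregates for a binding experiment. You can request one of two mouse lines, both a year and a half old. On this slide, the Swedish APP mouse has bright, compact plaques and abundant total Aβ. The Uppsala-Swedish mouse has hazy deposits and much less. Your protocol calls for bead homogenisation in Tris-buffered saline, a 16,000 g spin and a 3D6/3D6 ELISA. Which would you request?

Most of you picked the mouse with more Aβ. But think about where its plaques go in the tube. Dense cores mostly end up in the pellet. Hazy deposits appear to break into fragments that stay suspended at 16,000 g, and your ELISA counts them. So request Uppsala-Swedish. Its peptide aggregates quickly, which can drain the small oligomers while building an easily extracted reservoir.

Now turn the centrifuge up to 100,000 g. Those fragments sediment, and the Swedish mouse becomes the better bet. You have to choose plaque compactness and spin force together.

This explanation is plausible but thinly tested, so check it. Divide each line's supernatant, ultracentrifuge half, and run dilution series of both. Calculate one minus the ratio of the concentration after to the concentration before. That is your sedimentable share. If it is high, mix as you pipette, and do not describe the extract as rich in small oligomers. To compare yields, multiply supernatant volume by the dilution factor that gives your target signal. Check again whenever you change antibodies.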